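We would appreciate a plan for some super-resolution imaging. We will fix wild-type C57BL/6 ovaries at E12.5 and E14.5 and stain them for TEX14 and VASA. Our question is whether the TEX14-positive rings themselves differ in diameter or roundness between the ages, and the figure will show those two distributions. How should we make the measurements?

Your staining is suitable as it stands. TEX14 causes trouble when its counts are used to compare total bridges or connectivity across these ages, because it labels about half of RacGAP rings early and about 90% later. You are asking about the dimensions of TEX14-positive rings, so rings without it fall outside your question.

Process both ages together and keep the acquisition settings identical, avoiding saturation. Collect z-stacks sampled finely enough for your instrument, and select rings between VASA-positive cells with the ages concealed.

Measure each ring in its own plane, since a tilted circle looks oval in projection. Fit an ellipse to the ridge of the signal. Take the mean of the major and minor axes as the diameter, and the minor axis divided by the major as roundness. Early labeling can be patchy, so decide in advance how much outline a fit requires.

Show the distributions, and compare ages using one summary value per embryo. Proceed with TEX14 and VASA, and report the results as the size and shape of TEX14-positive rings.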